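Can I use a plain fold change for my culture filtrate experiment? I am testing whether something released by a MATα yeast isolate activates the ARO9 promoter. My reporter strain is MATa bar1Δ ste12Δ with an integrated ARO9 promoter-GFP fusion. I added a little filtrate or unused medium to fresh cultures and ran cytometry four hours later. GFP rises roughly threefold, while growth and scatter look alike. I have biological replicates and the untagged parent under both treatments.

Yes, the ordinary ratio is suitable for this strain.

Filtrate from MATα cells can contain alpha-factor, which would matter in a MATa strain with a working mating response. Pheromone can lift reporter protein per cell around three- to fourfold in sensitized backgrounds, whatever promoter drives it. In that setting, you would divide fluorescence by side scatter and compare against constitutive promoters before claiming regulation.

However, that general rise requires Ste12, and your reporter strain is ste12Δ. Any alpha-factor in the filtrate therefore cannot produce it. A FAR1 deletion would have offered no such assurance, since it prevents arrest while leaving shmooing and the extra protein intact. Your unchanged growth and scatter fit what the genotype predicts.

You can analyze the files you already have.

1. Apply one set of gates to every tube to remove debris and aggregates.
2. Export median GFP in linear units, checking that the signal is on scale.
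3. Subtract the filtrate-treated parent from the filtrate-treated reporter, and do the same for the pair given unused medium.
4. Within each biological replicate, divide the first difference by the second. Make sure the baseline is comfortably above the parent's signal, since a tiny denominator makes the answer unstable.
5. Average the log ratios, calculate a confidence interval across replicates, and convert back to fold change. Count cultures as your replicates, however many cells you recorded.

If the interval lies above one, report that the filtrate increases ARO9 reporter expression by that factor in this background. As with any promoter fusion, measuring the native mRNA would extend the claim to the gene itself. Identifying the active ingredient of the filtrate will take a separate experiment.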